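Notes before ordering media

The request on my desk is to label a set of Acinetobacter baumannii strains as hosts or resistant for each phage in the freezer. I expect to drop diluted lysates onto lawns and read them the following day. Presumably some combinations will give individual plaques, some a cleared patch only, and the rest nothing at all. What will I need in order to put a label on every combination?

Individual plaques from a purified phage settle that a strain is a host. I cannot label the other two outcomes yet, because some A. baumannii phages reproduce in broth on strains where they never make plaques. Plates alone would have me calling those hosts resistant.

Above all, each phage needs an indicator, a strain on which I can count its plaques. That may take some hunting, and it may differ from the strain used to grow the stock. Without it, a negative tells me nothing.

For each doubtful combination, I will set up three tubes containing 6 ml LB, 60 µl overnight test culture and phage at 10^4 plaque-forming units (PFU)/ml. My controls will be phage without cells, test cells without phage, and phage with a known host. Everything shakes at 37°C and 180 rpm for three days, with a daily 1:100 transfer to fresh LB. I will then treat the final samples with chloroform, filtering instead for chloroform-sensitive phages, and count plaques on the indicator.

Two transfers reduce the input to about 1 PFU/ml at most. A titre far above both that and the cell-free control earns "replicates in liquid", provided the cells alone give no plaques. If they do give plaques, they may harbour their own phage, and I must identify the test plaques by PCR. A lone positive tube could contain a mutant or contaminant, so I would repeat from the original stock.

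If the phage disappears while flourishing on its known host, I write "no infection detected". I expect plenty of those. Failure on the known host too means fixing the assay.

Multiplication does not tell me whether growth is held back. For that I would follow optical density at 600 nm for ten hours, with and without one PFU per cell, watching for clumps that distort readings.

I will order enough LB to passage every plaque-free combination.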